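To find out whether malaria parasites need glucose to release male gametes, you wash them into glucose-free medium. But the customary 10% serum brings enough glucose for full release, so the sugar looks unnecessary. Cutting serum to about 0.1% reveals the requirement. Omitting it altogether makes release erratic, probably because another ingredient is needed.

Now take rhinoceros stem cells, steered toward germ-cell precursors with two rounds of the growth factor BMP4. You would expect skipping the second round to make a good negative control. In some cells it gives the best yield, possibly because the first round was enough. In both cases, the group labelled "none" may have had its dose by another route.

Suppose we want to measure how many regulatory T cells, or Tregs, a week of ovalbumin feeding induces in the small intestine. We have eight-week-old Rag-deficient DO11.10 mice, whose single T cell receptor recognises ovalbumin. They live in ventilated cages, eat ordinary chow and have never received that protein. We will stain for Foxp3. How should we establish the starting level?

Again we are adding something to a setting that could hold its equivalent. Gut contents are our serum, probably supplying cross-reactive food or microbial antigen, and the weeks since weaning are our first round of BMP4. Assume a start of zero, and we credit ovalbumin with cells that were already there.

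Indeed, untreated mice of this strain can have a larger Foxp3+ share of intestinal CD4+ cells than wild type, with no thymic Tregs and very few splenic ones. Helios, Neuropilin-1 and DNA demethylation won't distinguish them from thymic Tregs. Not every laboratory sees this, so check your colony.

Unlike glucose, this stimulus is unidentified, and purified casein diet only reduces the background. So raise mice on each diet, ideally from before weaning, and keep ovalbumin-free controls on both. Record percentages and absolute counts in the intestine itself, alongside spleen and thymus.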